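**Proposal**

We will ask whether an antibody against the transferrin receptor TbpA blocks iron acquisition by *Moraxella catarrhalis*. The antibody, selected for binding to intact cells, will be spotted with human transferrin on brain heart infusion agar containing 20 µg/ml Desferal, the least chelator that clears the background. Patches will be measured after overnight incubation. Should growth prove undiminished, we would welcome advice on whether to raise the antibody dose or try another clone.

**Review**

One might fear that the antibody cannot reach its target on living bacteria, but selection on intact cells answers that.

My concern is that a single entry point is blocked while the measurement accepts supply from anywhere. Wherever a parallel route survives, even a complete block can look ineffective. Cell biologists meet this with lamins, the proteins lining the nucleus: a mutant that assembles badly can still sit in the right place, held by its lipid anchor.

Here, growth is held up by uptake that bypasses TbpA, probably using iron released from transferrin. At 20 µg/ml Desferal, deleting the receptor altogether leaves growth intact. Even a perfect receptor blocker should therefore appear useless, and the applicants could abandon a good clone.

Change the plates before changing the antibody, because a clear background does not make growth receptor-dependent. Compare wild type with a *tbpA* deletion at 10, 20, 30, 40 and 50 µg/ml. Keep the concentrations at which the deletion fails and wild type flourishes, likely 30–50. Test the antibody at both limits, always including the deletion. Treat inhibition seen only at the top cautiously, since losing an accessory transporter also stops growth there.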